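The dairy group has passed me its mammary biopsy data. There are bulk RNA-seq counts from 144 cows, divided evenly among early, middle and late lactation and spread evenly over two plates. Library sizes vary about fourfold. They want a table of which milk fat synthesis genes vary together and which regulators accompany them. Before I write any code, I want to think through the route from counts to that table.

My first concern is whether one scaling factor per cow is adequate. A gene with slope b on the log factor keeps slope b−1 after scaling, so any gene that isn't proportional to depth carries a trend. Shared trends raise correlations and opposed ones lower them. That can happen inside one plate and behind a reassuring PCA, so the gene-level test matters most.

I'll calculate L as log library size from filtered raw counts, then get every normalized gene's Spearman correlation with L. Without dependence, about 95% should land within ±2/√144, or ±0.17, and I'll inspect both tails. For key pairs A and B, I'll plot each against L and compare rAB with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. If dependence is negligible, I'll stay with scaling. Otherwise I'll use RUV-III:

1. I'll treat lactation stages as roughly homogeneous groups.
2. In every stage and plate combination with at least 12 samples, I'll average the three largest libraries and, separately, the three smallest. Those two pseudo-samples make a replicate set. I'll build similar sets across plates if plate differences need removing.
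3. I'll pick control genes that reflect technical variation but little biology, starting from housekeeping genes.
4. Using log raw counts, I'll subtract each set's mean from its pseudo-samples. The top k right singular vectors of that pseudo-sample-by-gene matrix become the rows of α.
5. With Y the cow-by-gene log counts, Yc its centred control columns and αc the control columns of α, I'll estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹ and correlate genes in Y − Wα.

I want the smallest k that clears the dependence while preserving stages and known co-expression. If the groups prove unusable, I'll regress each gene on L instead. RUV-III hasn't been shown to beat that, so I can run the same checks on both. Either could erase biology confounded with library size. Finally, I'll examine cell composition separately and ask for qPCR on the important pairs.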